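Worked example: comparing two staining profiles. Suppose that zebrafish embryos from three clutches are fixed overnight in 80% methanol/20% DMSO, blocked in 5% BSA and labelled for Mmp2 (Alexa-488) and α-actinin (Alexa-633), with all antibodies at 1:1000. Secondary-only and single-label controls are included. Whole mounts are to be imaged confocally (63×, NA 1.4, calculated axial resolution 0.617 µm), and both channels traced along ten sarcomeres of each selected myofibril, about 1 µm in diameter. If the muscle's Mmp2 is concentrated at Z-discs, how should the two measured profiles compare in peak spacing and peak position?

Since α-actinin marks Z-discs, it gives you a ruler within each myofibril, with one peak per sarcomere, roughly every 2 µm. Your lateral resolution, roughly 0.2 to 0.3 µm, easily separates a Z-disc from the M-line about 1 µm away.

One concern is that the optical section is not much thinner than the myofibril, so Mmp2 on the cell surface could blur into a trace and look sarcomeric. To change the pattern, that signal would have to be both comparably bright and periodic. Smooth surface staining would only raise the baseline, while membrane structures aligned with Z-discs would reinforce the same peaks. This matters if you later argue from overlap alone that Mmp2 is inside the myofibril, so favour myofibrils away from the cell edge and inspect adjacent planes. It does not alter the prediction for a protein that really is at Z-discs.

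Chromatic misregistration could also displace the green peaks relative to the far-red ones. With a well-corrected objective, though, the lateral shift should be roughly 0.1 µm or less, far short of the half-sarcomere needed to suggest an M-line location. Methanol shrinkage may shorten the absolute spacing, but it affects both channels equally.

You should therefore see the same peak spacing in both profiles, roughly 2 µm or slightly less, with Mmp2 peaks coinciding with α-actinin peaks along all ten sarcomeres. Peak heights and widths may differ, but the offset should be close to zero, within your registration error.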